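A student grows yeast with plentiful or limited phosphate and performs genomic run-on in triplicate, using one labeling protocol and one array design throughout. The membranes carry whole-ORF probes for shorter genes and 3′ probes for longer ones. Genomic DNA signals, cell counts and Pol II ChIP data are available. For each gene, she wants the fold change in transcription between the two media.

Start with what a spot measures. For gene g in condition c, write the signal as

S(g,c) = T(g,c) × P(g) × B(g) × A(c).

Here T is the transcription rate, P is the probe's hybridization efficiency, B is the run-on distortion associated with gene length and probe position, and A is the sample's overall technical scale. Dividing by genomic DNA removes P, and normalization deals with A. What remains is R(g,c) = T(g,c) × B(g).

For two different genes, the ratio of R values contains the ratio of their B values. This is why rankings tend to favor short genes: run-on declines with length more steeply than Pol II ChIP does. A ranking would call for subtracting the difference between the assays' standardized length curves within each probe design.

The student, however, is comparing each gene with itself. Its length, its probe and the labeling protocol are the same in both media, giving

R(g,limited)/R(g,plentiful) = T(g,limited)/T(g,plentiful).

The constant B cancels, so the ordinary analysis is right.

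1. Subtract background and set aside spots too faint to give a reliable ratio.
2. Divide each run-on value by the genomic DNA value from that membrane.
3. Put the samples on a common scale. For changes per cell, account for cell numbers and technical recovery. Forcing equal totals instead gives changes relative to overall transcription.
4. Take log2 values and confirm that replicates agree.
5. For each gene, calculate d = mean log2 signal in limited phosphate − mean log2 signal in plentiful phosphate.
6. Report 2^d with uncertainty from the replicates, adjusting for multiple testing when calling changed genes.

No length curves or ChIP values enter the calculation. Reading the ratios as rate changes assumes that elongation speed is similar in both media, and any double-stranded probe reports sense and antisense transcription together.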